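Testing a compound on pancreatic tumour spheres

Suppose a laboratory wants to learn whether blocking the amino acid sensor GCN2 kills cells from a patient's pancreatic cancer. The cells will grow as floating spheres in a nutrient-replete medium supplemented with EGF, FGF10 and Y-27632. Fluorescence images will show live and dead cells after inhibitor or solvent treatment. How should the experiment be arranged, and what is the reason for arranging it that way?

Grow spheres with and without Y-27632, give each set drug or vehicle, and compare core death within each medium. In patient colon cancer spheres, Y-27632 abolishes core killing by the GCN2 inhibitor TAP20, so testing only in supplemented medium misses the response. Results differ between labs, and pancreatic spheres or other inhibitors need their own comparison.

Why the killing disappears is unsettled. Y-27632 may suppress cell death generally, or it may loosen spheres so that no stressed core forms. Nobody knows which medium better represents the tumour. The comparison is useful under either explanation.

Check the vehicle arms for viability, growth and compaction, since stalled growth can also hide a response. If both media give negatives, check TP53, confirm blockade of starvation-induced ATF4 in monolayers, and include LoVo spheroids without Y-27632 as a control.

Keep the usual medium if killing is similar in both. Report two negatives with working controls as no killing at that dose and time, and a negative lacking healthy unsupplemented spheres as undetermined. If only unsupplemented spheres respond, report both results and do not call the culture resistant.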